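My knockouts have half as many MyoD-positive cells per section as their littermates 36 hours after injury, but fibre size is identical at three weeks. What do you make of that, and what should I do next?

The likeliest reading is delayed activation or early expansion that later catches up. Three-week fibre size is a forgiving endpoint, so it can easily hide a real early defect. I'd work through it in this order:

1. Count Pax7-positive cells in uninjured muscle, using the contralateral legs if you have them. Half the starting pool would explain your result without any activation defect.
2. Check that the injuries are comparable. Count per injured area at several levels, blinded, with each mouse as one replicate, because counts per section depend heavily on lesion size. BaCl2 and cardiotoxin also kill satellite cells, and larger volumes kill more and delay division, so your counts may partly reflect survival. For early time points in tibialis anterior, give both genotypes 10 µl rather than 50 µl, checking for uninjured patches.
3. Stain Pax7 and MyoD together at 36 hours, ideally after a two-hour EdU pulse. Normal Pax7 numbers with fewer MyoD-positive cells suggests slow activation or reduced MyoD expression. Low EdU points to late cycle entry, while fewer cells with normal EdU would make me check cleaved caspase 3.
4. Look at days 3, 5 and 7 with myogenin, embryonic myosin and fibre size, starting with about five mice per genotype. This is where a delay should show and then close.

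If the knockout is whole-body, culture isolated fibres for 24 to 72 hours to see whether the lag persists away from inflammatory cells. Also count Pax7 cells in your existing three-week sections. If they're reduced, a second injury may expose a self-renewal defect.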